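An effect can wear away while an experiment is still running, and then waiting longer gives you less to see. Take rats whose serotonin fibres have been chemically damaged in one small cortical region. Serotonin plunges, but can recover within about three months, probably as axons grow back. Examine the brain only after lengthy behavioural tests, and you may decide that the lesion never took.

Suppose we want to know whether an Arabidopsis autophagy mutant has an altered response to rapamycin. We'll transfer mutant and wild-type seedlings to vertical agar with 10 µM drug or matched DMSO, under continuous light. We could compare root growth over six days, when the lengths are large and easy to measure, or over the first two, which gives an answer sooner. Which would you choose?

The longer option assumes that the response will last until we come to read it, and any recovery meanwhile makes it look smaller. For the lesion, read drug exposure, and for returning serotonin, read resumed elongation. If one line were inhibited by 45% and the other by 15%, for two days only, six-day totals would show roughly 15% and 5%. You might call that noise.

Choose the early window. On plates, rapamycin's inhibition at this dose can disappear within a day or two, possibly because of precipitation. That timing isn't established for every line or medium, so mark the tips at transfer and daily through a six-day pilot. Divide each day's growth by the same line's solvent growth that day, and compare the genotypes over the shared days when the drug is still working.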